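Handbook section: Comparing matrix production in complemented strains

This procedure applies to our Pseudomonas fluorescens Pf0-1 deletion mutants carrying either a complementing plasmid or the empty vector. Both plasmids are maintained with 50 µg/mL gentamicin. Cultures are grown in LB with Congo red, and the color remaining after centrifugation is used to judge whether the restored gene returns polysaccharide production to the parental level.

1. Grow overnights under selection, then pellet and transfer the cells into plain LB. This limits antibiotic carryover.
2. Inoculate at OD600 0.05 into LB with 40 µg/mL Congo red and **no gentamicin**. The antibiotic can precipitate the dye, which then passes for bound dye. Adding it to the blank is no cure, as cultures may precipitate a different amount.
3. Include uninoculated dye medium (C) and undyed cultures (B), both lacking gentamicin. These measure available dye and background color.
4. Incubate the tubes together, unshaken. Disperse pellicles and spin at 14,000 × g for five minutes so that floating matrix is collected.
5. Measure supernatant A490 against LB. For a sample reading S, report 100 × [1 − (S − B)/C] as percent bound. Normalize to biomass when growth varies, since more cells can bind more dye.
6. Count dispersed endpoint cultures on agar with and without gentamicin, because a lost plasmid can resemble failed complementation.
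7. Screen new additives in cell-free dye medium for red pellets or reduced absorbance. The existing evidence is qualitative and covers only gentamicin in liquid LB.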